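Anyone simulating a cyclic peptide would naturally assume that several runs reaching one shape have found the answer. But all may be caught in the same trap, since escape requires neighbouring backbone angles to flip at once. Hotter runs or different torsion parameters can release them. The general point is that agreement within a procedure says little about what happens when the procedure changes.

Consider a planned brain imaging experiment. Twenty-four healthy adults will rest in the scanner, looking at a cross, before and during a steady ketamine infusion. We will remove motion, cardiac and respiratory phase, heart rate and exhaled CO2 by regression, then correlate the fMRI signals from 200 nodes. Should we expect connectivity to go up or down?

Our volunteers are the repeated runs, and the regression model is the protocol they share. They could agree handsomely because the model leaves the same contamination in each. The analogy can't give us a direction, though. That is a particular fact about ketamine: expect mostly increases with this clean-up, probably in part because drug-related artefacts survive it. Remove noise using spatial independent component analysis, or ICA, and the same scans can show mostly decreases. Careful physiological recording doesn't settle the sign.

Peptide modellers can pool protocols to pick a structure, but we should keep our answers side by side. Combine ICA noise components with the planned regressors for the primary result, and compare models with and without them. Because ICA may add around fifty regressors, also give a tissue-signal model phase-randomised copies of the ICA and physiological time courses. If the decreases depend on what was removed, and not just on how many regressors were used, that control should still show increases.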